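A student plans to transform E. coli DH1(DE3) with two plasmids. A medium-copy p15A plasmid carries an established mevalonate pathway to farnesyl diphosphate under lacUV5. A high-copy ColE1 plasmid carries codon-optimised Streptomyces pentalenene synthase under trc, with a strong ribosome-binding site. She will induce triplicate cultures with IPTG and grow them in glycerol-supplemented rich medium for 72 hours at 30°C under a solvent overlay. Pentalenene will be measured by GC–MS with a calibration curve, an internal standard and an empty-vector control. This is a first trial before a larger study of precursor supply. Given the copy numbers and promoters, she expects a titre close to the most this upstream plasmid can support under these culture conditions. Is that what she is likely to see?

The titre will approach the upstream plasmid's limit only if the synthase consumes farnesyl diphosphate (FPP) about as fast as the pathway can supply it.

Evaporation should be limited by the overlay, while calibration, the internal standard and the empty vector address quantification and background. The p15A and ColE1 origins are compatible, and IPTG induces both promoters. None of this establishes the balance between supply and consumption.

Copy number, codon optimisation and a strong ribosome-binding site favour expression, but flux depends on the amount of folded enzyme multiplied by its turnover. Sesquiterpene synthases are slow, typically managing less than one turnover per second, and a Streptomyces protein may be only partly soluble in E. coli. An established mevalonate pathway can therefore outrun even a well-expressed synthase. Nor does trc exhaust the available expression strength, since it uses the host polymerase and gains nothing from the T7 polymerase supplied by DE3. A long incubation need not close the gap, because excess FPP can be lost as farnesol, inhibit upstream flux and select for cells that have stopped producing.

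If supply were limiting, the trial would show reproducible pentalenene production and a clean control. If the synthase were limiting, it would show the same pattern at a lower titre, with no reference to reveal the shortfall. The later study could then find little benefit from extra precursor simply because the last step was saturated. Changing synthase activity while holding the upstream plasmid constant would help separate these cases.

She is therefore likely to see pentalenene, but probably below what the upstream plasmid can support, by an unknown margin. The trial should include a T7-driven version of the synthase in the same strain, with soluble synthase compared between constructs. A higher titre would show that the trc construct was limiting, whereas an unchanged titre would support a supply limit only if soluble enzyme had increased.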